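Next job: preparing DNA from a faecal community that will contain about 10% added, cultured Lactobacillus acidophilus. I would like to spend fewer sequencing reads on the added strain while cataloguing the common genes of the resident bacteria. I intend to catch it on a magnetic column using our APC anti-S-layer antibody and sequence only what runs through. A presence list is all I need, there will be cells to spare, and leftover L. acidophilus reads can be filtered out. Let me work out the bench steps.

The fraction held on a magnetic column can include species that the antibody was never meant to catch. With L. acidophilus, live bystanders remain after normal washing, and anyone who sequences that fraction as a pure culture risks giving their genes to the target. When that fraction must be clean, the answer is to treat the bead-bound cells with 0.25% trypsin-EDTA for 15 minutes at 37 °C before loading, and to check purity afterwards.

My DNA, however, comes from the flow-through. For me, carry-over means losing some resident cells to a fraction I won't use. I have plenty, and I am listing common genes without estimating exact abundances. Whether those cells cling to the lactobacilli or to the hardware, I can afford the loss. Plain depletion suits this job.

My steps will be these.

1. I will set aside a little of the starting suspension as an unstained cytometry control.
2. I will label the rest with the APC antibody, wash out the excess and save an aliquot to measure the starting target fraction.
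3. I will bind the anti-APC particles, then wash in separation buffer at 13,000 × g for 5 minutes.
4. I will resuspend in the same buffer and load the column on its magnet, staying within its capacity.
5. I will collect the flow-through and washes in one clearly marked tube.
6. I will compare the share of APC-positive cells in that tube with the starting aliquot to confirm depletion.
7. I will pellet the pooled cells and extract their DNA.

A trace of L. acidophilus may get through, and the read filter will deal with it. I am going ahead with the standard separation and sending the flow-through DNA for sequencing.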